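Copying a mixture favours some sequences over others, and does so reproducibly. When transposon insertions in plants are located by PCR and sequencing, one end of an insertion may yield abundant reads and the other none, probably because local sequence affects amplification and alignment. Demanding both ends discards real insertions, even with deep sequencing.

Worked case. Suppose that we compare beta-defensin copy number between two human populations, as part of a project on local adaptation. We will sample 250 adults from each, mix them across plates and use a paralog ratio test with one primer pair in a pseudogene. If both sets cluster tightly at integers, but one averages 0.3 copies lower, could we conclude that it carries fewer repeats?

Here too, a shortage of product is being taken for a shortage of template. A repeat copy with a primer-site variant corresponds to the unseen insertion end, and its carrier reads exactly one low. Such variants accumulate in pseudogenes and differ in frequency between populations, so they could create the whole difference. Accepting either end rescues the plant insertion, but this assay has no second site to fall back on.

One must be supplied, because a lone primer pair measures only the copies it can amplify. Type both populations at several sites by multiplex ligation-dependent probe amplification, and tabulate the signed differences between methods separately for each. A real population difference should survive. Until then, label the means as assay-specific and report each three, however well clustered, as "3 detected, 4 not excluded".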